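A treatment can wreck a specimen and leave intact the one small thing you want to detect, especially if that thing is held fast.

Take the DNA-binding protein p53. You fix it gently with a short, dyed piece of DNA, then run it through a detergent gel. The fixative hardly reacts with such DNA, so you predict that dye and protein will part company. Yet they migrate together, and we don't know what holds them.

Or take bacteria with a loosely attached sugary capsule. You stain them alive to protect the antibody's target from formalin, and get weak, erratic signals. Fix them first and they can stain strongly. The target tolerates formalin, and the real trouble is probably capsule washing away.

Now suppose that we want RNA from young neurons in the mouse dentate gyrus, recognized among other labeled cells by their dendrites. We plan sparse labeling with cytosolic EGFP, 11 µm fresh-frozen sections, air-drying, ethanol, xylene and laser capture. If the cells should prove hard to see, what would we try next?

We are again looking for a signal after several insults, and loss of a loose marker needn't mean loss of a secured one. You might blame the solvents, as you blamed formalin, switch to glowing nuclei, and give up the shapes that identify your neurons. But EGFP apparently leaks out after freezing and thawing. It is our loose capsule, and we want something that stays behind like that dyed DNA. Our tissue is unfixed, so we supply the attachment genetically.

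Try eNpHR3.0-YFP or ChR2-YFP, the ordinary optogenetic constructs. With the fluorophore joined directly to a multipass transmembrane protein, somata and dendrites remain visible through drying and both solvents. Label around one cell in ten, and pilot without fixation, because fixed tissue makes even unsuitable reporters look good. And if you decide that somata are enough, test your EGFP before replacing it: embed fresh, barely warm sections onto precooled slides, and keep them frozen until rapid dehydration.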